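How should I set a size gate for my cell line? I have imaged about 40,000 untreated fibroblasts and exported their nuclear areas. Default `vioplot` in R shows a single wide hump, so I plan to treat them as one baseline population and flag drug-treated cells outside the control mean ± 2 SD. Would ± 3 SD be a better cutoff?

Before choosing a multiplier, check the baseline. If the controls have two size classes, their mean may sit in a valley and their SD will include the distance between classes. Either gate could then miss a substantially enlarged cell from the smaller class.

Your plot cannot exclude this. Even with so many nuclei, default `vioplot` can draw one hump for equal groups roughly 2.5 within-group SDs apart, probably through oversmoothing.

Run `diptest::dip.test(area)` on unrounded values. A small p-value counts against a single mode, whatever the violin showed. Then compare `DataVisualizations::MDplot(area)` with a finely binned histogram, ignoring tiny ripples. Overlay a Gaussian centred on the median with SD = IQR/1.349. Shoulders or a flat top hint at a mixture without proving it.

If two modes appear, investigate their source, such as cell cycle stage or plate, and consider separate baselines. Otherwise, record "no evidence of multimodality" and simulate mixtures at your sample size to learn what you could have missed. Equal Gaussian groups under 2 SD apart have only one peak anyway.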